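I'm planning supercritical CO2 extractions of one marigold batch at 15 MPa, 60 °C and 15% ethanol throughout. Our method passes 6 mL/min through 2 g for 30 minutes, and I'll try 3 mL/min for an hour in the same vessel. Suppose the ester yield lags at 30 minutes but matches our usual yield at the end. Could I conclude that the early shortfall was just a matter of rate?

You would be holding the extractable amount constant and letting rate explain everything. That misleads when the supposed constant really changes, since the rate then inherits the error. Cutting ethanol, for example, can lower the plateau, making predictions for longer runs too generous. Reports conflict, with some weaker fluids nearly catching up, so you would check any weaker fluid's own curve.

That problem needs a change in solvent strength, however, and your pressure, temperature and composition are identical. The same fluid meets the same material. At 30 minutes the slower run has received only 45 mL/g, and at an hour it has received the usual 90 mL/g.

Your conclusion would be sound. Keep one extractable amount, attribute the lag to slower solvent delivery, and use the hour-long run.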